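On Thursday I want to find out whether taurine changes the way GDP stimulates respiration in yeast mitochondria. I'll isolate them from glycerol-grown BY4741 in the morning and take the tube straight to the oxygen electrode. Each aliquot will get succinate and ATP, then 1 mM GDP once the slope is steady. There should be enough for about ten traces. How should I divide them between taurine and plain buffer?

The natural thing would be to start with buffer, alternate, and average each group. But GDP roughly doubles respiration in a fresh preparation's first trace and adds only about a quarter in later ones. That one big value would lift my control mean, and taurine would look inhibitory even if it did nothing. Shuffling won't save me, because only one condition can go first.

So trace one will be untreated, in a clean chamber free of inhibitors, and I'll report it by itself. I'll write the minutes since isolation beside every run. Next come buffer traces with GDP, about 20 minutes apart, until two in a row agree. If they're still falling, I keep going.

The smaller response can last for hours, which leaves me time to alternate taurine and buffer. I must save an aliquot for a closing buffer trace, to show that the level held.

If it settles promptly, my ten traces will be one untreated, two to establish the plateau, then taurine, buffer, taurine, buffer, taurine and buffer, with one spare. I'll judge taurine against the plateau controls only.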